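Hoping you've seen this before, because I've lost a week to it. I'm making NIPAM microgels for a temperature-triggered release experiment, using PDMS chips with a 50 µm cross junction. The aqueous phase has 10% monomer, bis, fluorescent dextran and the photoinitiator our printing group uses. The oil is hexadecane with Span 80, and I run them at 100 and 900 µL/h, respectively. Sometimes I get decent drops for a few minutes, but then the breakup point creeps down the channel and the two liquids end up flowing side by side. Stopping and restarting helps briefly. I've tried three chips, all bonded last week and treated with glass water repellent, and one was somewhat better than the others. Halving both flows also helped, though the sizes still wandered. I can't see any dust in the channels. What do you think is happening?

My best bet is that the aqueous phase is gradually wetting the walls, given the creeping breakup, brief recovery and differences between chips. Glass repellent can be patchy on PDMS. Your flows are also probably close to jetting, especially as NIPAM lowers interfacial tension.

Bake fresh chips overnight at about 120 °C to restore the PDMS's hydrophobicity. If they have glass floors, silanise straight after bonding, for example with 1% octadecyltrichlorosilane in dry hexadecane, then rinse. Prime with oil containing 2 to 3% Span 80, and start at about 20 µL/h aqueous and 200 µL/h oil.

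Also find out what that photoinitiator is. Printing groups sometimes use water-dispersible TPO, which contains surfactant that can promote both wetting and jetting. Even 0.1 wt% powder can upset drop formation. On a fresh chip, run water, then your mixture without initiator, then the full mixture, for 20 minutes each. If water fails, suspect the coating. If the second fails, slow down further or reduce the NIPAM. If only the full mixture fails, cut the initiator in tenfold steps and lengthen the exposure, checking that the drops still cure, or switch to 0.2 to 0.5% LAP. Either way, shield the junction from light to prevent premature gelling.

Hexadecane also swells PDMS, so compare the channel width before and after a run. If it narrows, or the trouble persists, use HFE-7500 with 2% fluorosurfactant in a fluorosilane-treated chip, which should also reduce NIPAM loss into the oil.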